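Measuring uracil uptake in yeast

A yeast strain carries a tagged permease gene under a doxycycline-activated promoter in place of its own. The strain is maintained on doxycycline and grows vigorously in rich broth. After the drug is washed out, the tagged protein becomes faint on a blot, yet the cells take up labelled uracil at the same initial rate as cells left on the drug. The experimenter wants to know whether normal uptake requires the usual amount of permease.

A defect shared by two cultures cancels in their ratio. The tag or replacement promoter may already limit uptake on doxycycline, however well the yeast grows, so equal rates may be equally poor. Measure initial uptake per cell in both the engineered strain and its unmodified parent, with and without doxycycline, at the same growth phase. Divide each engineered rate by the matching parental rate and give confidence intervals. If both fall short, report an impaired strain in which further depletion had no detectable effect. Normal permease levels may still be necessary.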